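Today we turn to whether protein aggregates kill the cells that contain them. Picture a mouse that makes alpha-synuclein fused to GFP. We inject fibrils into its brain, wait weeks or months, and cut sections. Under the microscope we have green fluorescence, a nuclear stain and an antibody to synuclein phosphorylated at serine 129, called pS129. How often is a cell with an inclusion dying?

The conventional answer accepts an inclusion only when the antibody agrees, and that rule preferentially throws out dying cells. A small minority of inclusions have no pS129, and their nuclei are often shrunken and dense, or pyknotic.

Try some imaginary numbers. If 5% are negative and 80% of those are pyknotic, against 2% of the rest, the total is 0.05 × 0.80 + 0.95 × 0.02, or about 6%. You would have reported 2%. The association is unexplained and only qualitative, so measure your own rates.

Let the green channel decide. Look for bright, compact or flame-shaped bodies exceeding thresholds set in unseeded transgenic animals. Only then score nuclei and pS129, keeping every host in the denominator. Back up the negatives with anti-GFP and an aggregation marker.

Next, ask who the hosts are, using GFAP, NeuN and Iba1. In one strongly overexpressing line, neurons last about a week with an inclusion, while astrocytes persist for months and eventually hold most inclusions. A peaceful-looking late section may simply be showing you the survivors.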